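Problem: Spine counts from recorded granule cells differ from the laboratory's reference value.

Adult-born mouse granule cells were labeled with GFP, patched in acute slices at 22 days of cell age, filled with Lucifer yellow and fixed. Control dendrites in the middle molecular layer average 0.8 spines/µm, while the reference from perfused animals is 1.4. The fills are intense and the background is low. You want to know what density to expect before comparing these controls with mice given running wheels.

A shortfall of this size is plausible for the preparation. Immature granule cells that are patched, filled and fixed in slices can show nearly half fewer spines than perfusion-fixed cells. Bright fills and the spine gains seen in CA1 slices might suggest higher counts, but those gains concern unpatched neurons of another type. Young spines may instead retract, in which case more dye will not help. The cause is unproven, since slicing, patching, label and fixation all differ.

1. Confirm that the reference matches your cells in age and dendritic layer.
2. Multiply it by 0.56. Here the prediction is about 0.8 spines/µm. Sampling uncertainty alone allows factors of roughly 0.4 to 0.75, and protocol differences widen that range.
3. Obtain your own factor in a pilot by dividing mean filled density by mean perfused density. Hold time since slicing, filling duration and fixation constant.
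4. Image unpatched GFP cells in the same slices. If they fall below perfused cells, suspect slice preparation or fixation. If filled cells fall further, suspect patching or filling.
5. Compare filled runners only with filled controls, and never pool preparations. This matters most, because comparing filled runners with the perfused reference could hide or reverse a real increase. The drop appears proportional, so check whether the runner-to-control ratio agrees in perfused tissue. Calculate power for an absolute difference about half as large as the perfused one.
6. Test detection separately, using the same marker at comparable brightness in both groups. Dim labels also hide spines, but low counts in intense fills point toward the preparation.

The starting factor has limited support and comes from ice-cold choline cutting with Lucifer yellow or neurobiotin fills. It is not established for mature neurons, other cell types, unpatched cells or dye injection into fixed tissue.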